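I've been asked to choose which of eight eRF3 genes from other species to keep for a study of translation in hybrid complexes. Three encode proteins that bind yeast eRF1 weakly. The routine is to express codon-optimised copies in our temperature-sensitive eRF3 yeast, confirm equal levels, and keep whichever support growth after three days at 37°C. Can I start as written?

The routine assumes that a protein which has stopped working has left the scene. Yet losing one activity often spares others, and the remnant can tie up partners that working molecules need. I remember that cadherin stripped of its adhesive region can halt migrating neurons, probably because its inner tail still competes for the normal protein's partners.

My remnant would be the host's heated eRF3, and the contested partner eRF1. Tight binders should win their share, but the three weak ones might not. I could discard proteins that work perfectly well alone, even at 37°C, and equal bands wouldn't warn me. Competition is inferred, and other labs' experience is mixed, so this is a suspicion to test.

Before rejecting anything, I'll judge it without resident eRF3. I'll shuffle the same eight plasmids into a deletion strain, confirm by a discriminating blot that the yeast protein is gone, and plate both hosts together at 37°C. If only the weak binders improve, competition is likely. The apparent successes need this test as well, because where a protein forms assemblies with itself, resident copies can prop up a defective newcomer. I'll keep the genes that support growth on their own.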